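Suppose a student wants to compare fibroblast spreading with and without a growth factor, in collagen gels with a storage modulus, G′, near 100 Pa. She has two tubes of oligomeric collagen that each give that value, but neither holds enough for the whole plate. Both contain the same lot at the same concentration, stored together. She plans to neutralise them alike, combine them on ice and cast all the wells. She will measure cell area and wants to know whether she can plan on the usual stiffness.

**1. When does combining two equally stiff gel formulations give something softer?**

It can happen when the two are different materials. Dilute pig skin oligomeric collagen mixed with similarly stiff Matrigel sets softer than the collagen alone when Matrigel makes up half or three quarters of the volume. The reason is unsettled. Matrigel may interfere with connections between fibrils, or the lower concentration of each ingredient may be explanation enough. Anyone comparing cells across such mixtures needs G′ for both pure gels and every mixture, or an effect of stiffness could be credited to composition.

**2. Does that concern apply to these two tubes?**

No. They hold the same lot at the same concentration and will be neutralised in the same way. The concentration after pooling is (C₁V₁ + C₂V₂)/(V₁ + V₂), where C is each tube's concentration and V is its volume. Because C₁ equals C₂, the result is unchanged at any ratio. Nothing is diluted, and no second material enters the network. Whichever explanation holds for collagen with Matrigel, neither can operate here. The pool is simply a larger volume of her usual solution.

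**3. How should she carry out the experiment?**

She should neutralise both tubes by her normal recipe, keep them cold and combine them before gelling begins, mixing gently to avoid bubbles. She then adds cells as she normally would, keeping her usual final collagen concentration, and casts equal volumes in all wells. After gelling them at her usual temperature for her usual time, she assigns wells to growth factor or control medium and measures cell area at the same time point in both groups. Pooling gives her no reason to test a series of mixing ratios on the rheometer. She should plan on the usual stiffness and cast the plate.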